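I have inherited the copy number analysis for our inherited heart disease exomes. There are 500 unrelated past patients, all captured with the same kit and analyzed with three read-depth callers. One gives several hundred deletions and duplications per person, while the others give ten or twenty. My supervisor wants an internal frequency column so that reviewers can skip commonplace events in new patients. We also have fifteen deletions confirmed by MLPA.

The natural first attempt is to count a patient whenever any program calls the event. What would that column measure, though? It would mostly describe the program making hundreds of calls. If that one often stumbles over a particular exon, reviewers would skip a real deletion there, even with all three behind it.

So I need the callers' names attached throughout. I'll match events by affected exons and direction of change, then require two callers in the same person, both historically and in incoming cases. My column will be the number of past patients passing that test divided by 500. Beside it will go each caller's own frequency, so I can discount a habitual false vote. Requiring all three would lose whatever any one missed.

All three use depth, so they may share capture artifacts, and I should inspect who is agreeing. The cutoff must sit well above our commonest pathogenic event. Known pathogenic events stay with two votes and get reviewed with one, as do events only one program can resolve.

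I'm borrowing this logic from fusion analysis without proof that it transfers. I'll test the fifteen deletions, leaving each patient out of the counts, then repeat without protecting known events.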